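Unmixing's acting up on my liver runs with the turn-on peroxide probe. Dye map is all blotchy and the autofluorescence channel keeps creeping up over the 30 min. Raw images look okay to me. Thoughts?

My best bet is that activated probe is being assigned to the autofluorescence component because your dye reference doesn't match its spectrum in liver. Protein binding and absorption by blood and bile can reshape the emission, giving both patchiness and a rising background while the raw images look fine.

These are the causes I'd consider, in order:

1. The references are mismatched. The autofluorescence will rise where the dye does, often with growing residuals near the dye peak. Take the background spectrum from that liver before adding probe. Get the dye spectrum from fully oxidized probe on liver, with the background subtracted.
2. The autofluorescence really is changing. Ischemia, drying and cooling alter NADH, flavin and hemoglobin signals, so this will also show up without probe. Keep the tissue warm, moist and oxygenated, and wait for a stable baseline.
3. The fit is unstable. Similar or excess components trade signal, producing mirror-image blotches. Start with two or three fixed, nonnegative components, turn off automatic extraction for each frame, and bin 2 by 2.

The quickest check uses data you already have. Confirm that no individual band saturates and the tissue hasn't moved, then subtract the first spectrum from the last in a region that creeps. If the difference looks like your dye, perhaps shifted, it's leakage, and you can try that difference as the new reference. A broad change elsewhere in the spectrum points to the tissue. If the spectrum barely changes while the components swing, blame the fit.

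Next run, include a vehicle-only liver for the full 30 minutes and a peroxide-spiked positive control, all at fixed exposure. Pre-oxidized dye on a spare piece will also reveal whether the blotches simply reflect uneven delivery. If the creep persists and you leave the probe on, its unreacted form may have a spectrum of its own. Check fresh probe on tissue that doesn't activate it, subtract the background, and add that component only if it differs reproducibly from oxidized dye.

If unmixing still misbehaves, use a narrow band at the dye peak, subtract the pre-probe image, and correct for drift with the vehicle control. That may rescue your existing runs too.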